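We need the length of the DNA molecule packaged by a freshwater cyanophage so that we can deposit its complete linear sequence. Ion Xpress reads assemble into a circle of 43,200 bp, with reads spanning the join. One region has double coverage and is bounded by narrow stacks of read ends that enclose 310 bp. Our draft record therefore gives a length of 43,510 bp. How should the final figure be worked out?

Report 43,510 bp as a likely minimum until run-off Sanger sequencing has fixed both ends.

Assembly merges two repeat copies of length R into one, giving a circle of length C. The packaged length is therefore C + R.

Merging also doubles depth. The ratio of next-100-bp to previous-100-bp coverage should exceed 1.8 on entering the repeat and fall below 1/1.8 on leaving, with the higher window above 1.8 times the genome mean. Nearby read-edge peaks supply candidate ends.

Now suppose the library misses a bases at one tip and b at the other. Peaks and steps both enclose R − a − b, so their agreement cannot reveal the loss. The true length is 43,510 + a + b. Either term can be around 75 even when the other is zero, although sparse evidence makes this neither a ceiling nor a correction.

To measure both, sequence virion DNA outward from repeat primers 150–250 bp inside each candidate, reading well beyond it. One template copy ends, halving the signal and leaving an untemplated A. The preceding base is the terminus.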